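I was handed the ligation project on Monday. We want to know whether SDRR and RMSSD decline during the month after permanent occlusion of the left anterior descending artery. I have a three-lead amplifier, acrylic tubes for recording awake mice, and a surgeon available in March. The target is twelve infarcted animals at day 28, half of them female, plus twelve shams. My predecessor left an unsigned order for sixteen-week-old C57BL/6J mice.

My numbers will come from whatever autonomic modulation remains while a mouse sits in a tube. In C57BL/6, very little remains, so I could produce excellent infarcts and see neither readout move. I need animals with something to lose.

I'll change the order to B6129SF1/J. Such hybrids should start roughly three to four times higher, and infarction may take away 60–80% of that.

The price is mortality of about half. Six male survivors means 6 × 2.5 = 15 males, and six female survivors means 6 × 2 = 12 females. That makes 27 ligations, with shams extra.

Labs don't all agree on this, so I want my own evidence before March. I'll acclimatise hybrids and a few C57BL/6 mice, record for ten minutes, and look for a severalfold difference. It should vanish ten minutes after intraperitoneal atropine at 0.5 mg/kg plus propranolol at 1 mg/kg. The hybrids' spread will tell me whether twelve is enough for a smaller fall than I hope for. Then I'll record on days 3, 7, 14 and 28.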